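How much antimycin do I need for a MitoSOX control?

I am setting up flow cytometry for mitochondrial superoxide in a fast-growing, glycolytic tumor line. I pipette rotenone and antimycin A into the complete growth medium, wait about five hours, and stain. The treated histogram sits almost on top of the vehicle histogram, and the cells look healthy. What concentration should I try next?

The usual move is to raise the dose, but even 100 µM antimycin can do little while these cells have glucose, probably because it supplies ATP and NADPH for antioxidant defense. Take the glucose away during treatment. Withdrawal and inhibitors together can give a big shift where either alone barely registers.

Rinse twice with warm PBS, then add glucose-free medium containing normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. Try 1–10 µM antimycin too, and keep the lowest dose that works. After 4–6 hours, load 5 µM MitoSOX for 30 minutes in glucose-free buffer, wash, and read promptly. Remember that standard HBSS contains glucose.

Not every lab sees this dependence, so begin with vehicle and inhibitors in both media. Include a viability dye and use the shortest treatment that clearly moves the live-cell median, especially if your line is high in SLC7A11, which can make starvation rapidly lethal. To confirm that the signal is superoxide, check that SOD2 overexpression suppresses it.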